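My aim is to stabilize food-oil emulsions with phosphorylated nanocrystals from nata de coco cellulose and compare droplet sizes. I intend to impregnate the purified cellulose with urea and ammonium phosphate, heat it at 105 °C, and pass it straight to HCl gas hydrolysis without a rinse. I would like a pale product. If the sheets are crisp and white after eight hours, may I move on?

Keep heating, because crisp, white sheets can still hold urea. In cotton treated with urea, phosphoric acid and monosodium phosphate, cutting the cure short makes the unwashed solid turn permanently black almost as soon as it meets HCl gas at room temperature. Curing for 72 hours at 105 °C prevents this. Your cellulose and phosphate salt differ, but they may be vulnerable too, so stopping early to preserve whiteness could ruin the sheets. Vent the oven, tolerate a lightly browned surface, and complete the 72 hours before hydrolysis.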